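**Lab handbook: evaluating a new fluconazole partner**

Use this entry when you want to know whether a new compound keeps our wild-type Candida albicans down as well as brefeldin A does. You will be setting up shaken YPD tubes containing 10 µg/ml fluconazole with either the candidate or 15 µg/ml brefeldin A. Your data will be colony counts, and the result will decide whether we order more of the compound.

1. Book the shaker for three days. A partner can equal brefeldin at 24 h and still allow regrowth by 72 h, as cyclosporin A does.

2. Start triplicates near 10⁵ CFU/ml, with untreated and single-drug tubes to show what the pairing adds.

3. Sample at 0, 24, 48 and 72 h. Include clear tubes, because they can hold survivors.

4. Wash the cells and spread them on drug-free agar so that survivors can grow. Plate 100 µl undiluted to detect 10 CFU/ml, plus a wide dilution series to keep regrown cultures countable.

5. Rank by 72 h counts and record first-day killing separately, since that measures speed. Enter blank plates as below 10 CFU/ml and treat them as ties, because they do not prove sterility.

6. Order more if the candidate matches brefeldin at 72 h.

7. If counts instead rebound beyond replicate scatter, retest the survivors beside the parent strain in fresh drugs at the original density and doses. Renewed killing suggests drug loss or temporary adaptation, so try redosing first. If the survivors grow while the parent dies, try another partner.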